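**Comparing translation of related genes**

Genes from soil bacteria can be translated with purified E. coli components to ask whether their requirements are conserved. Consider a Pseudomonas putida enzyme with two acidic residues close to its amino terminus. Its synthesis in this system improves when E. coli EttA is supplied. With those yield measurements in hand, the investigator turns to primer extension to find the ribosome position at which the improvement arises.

A toeprint records only ribosomes that remain on the mRNA. A rescue site where they probably detach can therefore be blank both with and without EttA. To expose it, include EttA-EQ2, an ATPase-deficient variant that arrests some ribosomes at initiation but can catch others at the motif. Run buffer, active EttA and EQ2, starting at 5 µM protein, on native and motif-neutralised templates. An internal band counts only if neutralisation removes it under the same treatment. Few transcripts have been mapped this way, so verify each assignment with reporter point mutations.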